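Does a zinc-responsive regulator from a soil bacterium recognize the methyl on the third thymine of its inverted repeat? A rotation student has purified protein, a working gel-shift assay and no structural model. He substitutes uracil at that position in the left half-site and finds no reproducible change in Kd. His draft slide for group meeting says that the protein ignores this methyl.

Question 1. What can the slide legitimately claim?

It can claim only that uracil has little net effect on affinity. The protein might distort the substituted DNA and regain energy elsewhere. That explanation rests on sparse evidence, and its frequency is unknown.

Question 2. Which experiments should follow?

He should measure replicate Kd values for roughly 60-base-pair duplexes containing T:A, U:A, C:G and 5-methyl-C:G, leaving the right half-site intact. The methyl's contribution is estimated twice, as RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)], where RT is 0.59 kcal/mol at 25 °C. He should also digest end-labeled thymine, uracil and methylcytosine duplexes with DNase I, without protein and at saturation, reading the protein-free lanes first.

Question 3. Which outcomes would change his slide?

Methylcytosine rescue beyond replicate error, with a normal footprint, would support recognition without proving physical contact. A uracil pattern that differs only when protein is bound would show that his original Kd describes another complex. Loss of specific binding to both cytosine duplexes would settle nothing, because that swap changes other groups too.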